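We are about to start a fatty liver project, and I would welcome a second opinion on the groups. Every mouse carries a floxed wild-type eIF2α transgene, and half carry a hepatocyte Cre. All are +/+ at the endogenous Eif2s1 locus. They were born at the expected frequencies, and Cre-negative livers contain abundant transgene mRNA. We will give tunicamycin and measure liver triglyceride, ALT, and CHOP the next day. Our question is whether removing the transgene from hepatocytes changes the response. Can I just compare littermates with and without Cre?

Yes, compare the littermates as planned, with the Cre-negative mice as controls.

That choice causes trouble when the transgene is covering for a homozygous mutation such as S51A. All the wild-type protein then comes from the transgene, which may make little of it despite high mRNA, and the mutant protein competes with it. Such mice can look healthy and still succumb to ER stress, so the experiment needs controls with an endogenous wild-type allele.

Your mice are +/+ at Eif2s1. Both groups have two normal alleles and no mutant protein, and neither depends on being rescued. You have no reason to breed additional heterozygous groups.

Randomize each genotype to tunicamycin or vehicle, balancing sex and litter. Confirm excision in the liver, monitor the animals as usual, and collect everyone at the same interval after dosing. For each readout, test whether the treatment effect differs by genotype. Describe the result as the effect of removing the additional eIF2α expression, since hepatocytes in both groups can still phosphorylate their own protein.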